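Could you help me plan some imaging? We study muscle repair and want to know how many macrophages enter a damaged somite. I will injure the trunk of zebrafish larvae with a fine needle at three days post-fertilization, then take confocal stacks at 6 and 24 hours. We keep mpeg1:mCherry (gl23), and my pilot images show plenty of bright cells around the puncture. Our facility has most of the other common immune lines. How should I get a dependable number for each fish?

Cross your line to the neutrophil reporter mpx:GFP (i114), and count only the cells that are red without being uniformly green. The gl23 line also labels some neutrophils, so a red count could mistake their early arrival for a macrophage response.

1. Select larvae with both transgenes, and keep some single-transgenic siblings for setting thresholds and checking bleed-through.
2. At each timepoint, collect both channels through the full depth of the injured trunk.
3. Use the same region in every fish, such as the punctured somite and one neighbor on each side.
4. Work through individual slices, separating overlapping cells. Mark each as red-only (R), green-only (G) or double-positive (D). For D, both colors must fill one outline. A red cell that merely contains green inclusions belongs in R.
5. Report R as macrophages and G + D as neutrophils for each larva.
6. For every group, calculate the double-positive fraction, D/(R + G + D). The ratio D/R gives the relative excess you would have had from red alone.

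Check the assignments with a short movie. Double-positives should behave like neutrophils, looking rounder and traveling faster and straighter than red-only cells. Confirm any central finding with a csf1r macrophage reporter, leaving out the pigment cells it also marks.

I cannot tell you how large the overlap will be in muscle. At a six-hour tail wound, expect roughly one labeled cell in seven with these lines, enough to inflate macrophage numbers by about a third. Expect nearer one in fifty at laser-injured hearts, or at tail wounds with mpeg1:GFP and mpx:mCherry. The evidence for these sizes is limited, so measure the fraction at both of your timepoints instead of borrowing a correction factor.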